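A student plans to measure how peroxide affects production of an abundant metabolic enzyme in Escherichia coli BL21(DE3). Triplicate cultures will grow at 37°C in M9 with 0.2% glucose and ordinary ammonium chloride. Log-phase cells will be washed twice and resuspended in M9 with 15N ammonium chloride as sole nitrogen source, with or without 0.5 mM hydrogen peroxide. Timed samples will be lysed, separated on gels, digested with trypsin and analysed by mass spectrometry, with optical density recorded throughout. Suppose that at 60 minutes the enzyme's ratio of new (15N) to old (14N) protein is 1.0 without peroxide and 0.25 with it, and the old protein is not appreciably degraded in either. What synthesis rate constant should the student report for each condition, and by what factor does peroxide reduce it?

The label passes from ammonium through amino acid pools into protein, and the first question is whether it changes the rate being measured. Nitrogen isotope effects on individual reactions are generally a few percent at most, and E. coli grows nearly normally on 15N ammonium. Both cultures receive the same label, so this could not plausibly create a threefold difference.

Some 14N remains inside the washed cells, mainly as glutamate and other metabolites, and could make new protein look old. These pools hold only a small fraction of cellular nitrogen and should turn over within minutes, somewhat more slowly under peroxide. The likely effect over an hour is a modest underestimate, particularly if partly labelled peptides are counted as new. The timed samples will reveal any lag.

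Protein can then be lost during lysis, gel extraction and digestion, but light and heavy forms travel together, so those losses cancel. Peroxide could preferentially oxidize old molecules, an effect largely avoided by quantifying peptides without methionine or cysteine.

Because old protein is stable, it serves as a measure of the starting amount. Total enzyme relative to that amount is 1 + R, where R is the new-to-old ratio. For synthesis proportional to the amount present, as in growing cells, 1 + R = exp(kt), so k = ln(1 + R)/t.

The student should report ln(2)/60 = 0.0116 per minute (0.69 per hour) without peroxide and ln(1.25)/60 = 0.0037 per minute (0.22 per hour) with it, a reduction of about 3.1-fold. The fourfold difference in raw ratios describes the accumulated new protein. These constants are averages over the hour, since cells may recover as they consume the peroxide, and comparison with the optical density growth rates will show whether the enzyme simply follows the general slowdown.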